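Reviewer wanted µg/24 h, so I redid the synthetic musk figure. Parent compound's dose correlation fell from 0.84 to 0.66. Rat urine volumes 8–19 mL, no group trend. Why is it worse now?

Most likely the volumes added noise. Yours vary more than twofold, independently of dose. Multiplying by volume helps when extra water simply dilutes a fixed amount, but uniform housing and full-day collection probably leave little dilution to correct, so even polar metabolites may gain little or get worse. Synthetic musks are lipophilic, and the little parent compound in urine may be passively equilibrating with plasma. Concentration would then track dose, while the amount also follows urine flow. Incomplete collection is the other main candidate, since lost urine lowers the total without changing the concentration.

First check that volumes are matched to the right animals and that one or two rats aren't driving the drop. Then regress log concentration on log volume, with dose group as a factor. Pure dilution gives a slope of −1, and anything above −0.5 means multiplying adds scatter. Measure creatinine if you have urine left. Low daily creatinine for body weight in the small samples suggests incomplete collection, in which case add a creatinine-normalized panel (though it may not beat plain concentration) and rinse the funnels next time. Steady creatinine with musk output rising with volume suggests flow dependence, which is worth reporting.

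Give the reviewer µg/24 h, keep concentration beside it as your dose marker and report both correlations. With a small study, 0.84 and 0.66 may not be distinguishable, so bootstrap the difference by animal within dose groups before making much of it.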